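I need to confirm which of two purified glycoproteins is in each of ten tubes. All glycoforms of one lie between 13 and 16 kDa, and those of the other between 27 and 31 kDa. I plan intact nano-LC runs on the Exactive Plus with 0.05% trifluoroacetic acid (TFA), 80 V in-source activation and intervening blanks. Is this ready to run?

I'm relying on a voltage to shake off a solvent additive, and whatever hangs on will inflate the masses. That matters when the shift resembles the difference being sought. In glycoform work, TFA adducts can persist at about 30% even at 100 V. There I'd want All Ion Fragmentation at 10 eV, which leaves about 3%, ideally with difluoroacetic acid fully replacing TFA.

My spectra may well carry those adducts. However, three TFA molecules add only about 342 Da, and my candidates are at least 11 kDa apart. No such satellite could move one protein into the other's range. The plan is ready, so I'll run it unchanged, deconvolute across both ranges, and label each tube by where its mass cluster falls.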